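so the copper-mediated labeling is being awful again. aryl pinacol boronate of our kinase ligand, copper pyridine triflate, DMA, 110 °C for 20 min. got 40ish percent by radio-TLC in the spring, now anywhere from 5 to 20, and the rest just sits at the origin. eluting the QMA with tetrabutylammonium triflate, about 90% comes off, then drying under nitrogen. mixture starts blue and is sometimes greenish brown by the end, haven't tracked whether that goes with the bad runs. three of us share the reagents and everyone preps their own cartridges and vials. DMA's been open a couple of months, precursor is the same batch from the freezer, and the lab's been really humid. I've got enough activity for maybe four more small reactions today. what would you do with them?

My best bet is water in the DMA or the shared copper complex, so I'd spend today testing fresh reagents. Next come carbonate from inconsistent cartridge conditioning, which deactivates the copper, and too little oxygen after drying under nitrogen. Greenish brown can appear in good runs too, so record it without reading much into it.

Condition one QMA with 10 mL of 0.5 M potassium triflate and 10 mL of water. Load, rinse with dry acetonitrile and elute as usual. Dry azeotropically, redissolve in a little dry acetonitrile, split into four oven-dried vials and evaporate, so all start with the same fluoride. Flush each with 10 to 20 mL of dry air, then run these with your usual amounts at 110 °C for 20 minutes:

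1. Use the old DMA and old copper as your baseline.
2. Use freshly opened anhydrous DMA with the old copper.
3. Use fresh DMA and fresh copper, dissolved just before use. If there's no unopened complex, use dry copper(II) triflate plus pyridine.
4. Repeat the third in 2:1 DMA and n-butanol, which often improves conversion and tolerates base better.

If the first is back near 40%, your reagents are fine, and cartridge prep, drying or air was responsible. A jump at the second implicates the DMA, and a jump at the third implicates the copper. If only the fourth works, adopt it. Small differences mean little with single runs, so repeat the winner next time. Count each vial after emptying it, too, since TLC misses fluoride stuck to the glass.

If all four are poor, check the block temperature and run LC-MS or NMR on the precursor for hydrolysis and protodeboronation. Opening a cold vial in humid air lets water condense inside, so warm it first, and repurify if needed.

Afterwards, agree on one cartridge procedure between the three of you, and keep single-use portions of copper and precursor in a desiccator.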